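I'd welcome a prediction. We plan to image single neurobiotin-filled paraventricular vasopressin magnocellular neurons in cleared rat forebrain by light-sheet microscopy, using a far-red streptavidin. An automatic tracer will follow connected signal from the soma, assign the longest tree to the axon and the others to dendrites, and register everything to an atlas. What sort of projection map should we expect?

Your program awards the name "axon" to a single winner. Any rule of that kind returns exactly one, however many exist, and puts the runners-up in another class. Its consistency across cells tells you nothing about their anatomy.

These neurons can have two to four axon-like processes, so expect one reported axon per cell, probably heading toward the median eminence, and possibly some remarkably long "dendrites." Targets reached by those will be missing from the axonal map. In sectioned material, label can also disappear at myelinated tracts and resume beyond them. I can't say whether it will after clearing, but your tracer would stop at any such break.

Turn off automatic typing and judge every process by its whole path. Verify the origins on the soma and proximal dendrites at high magnification, since several can share one point. Treat independent fibers as axon-like when they travel far without tapering or branch widely into thin beaded strings. Wherever a trace ends at the fornix, stria medullaris or internal capsule, inspect the raw images along that tract and its targets, marking reconnections as inferred. Then map and count independent origins, collaterals and ambiguous short beaded processes separately.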